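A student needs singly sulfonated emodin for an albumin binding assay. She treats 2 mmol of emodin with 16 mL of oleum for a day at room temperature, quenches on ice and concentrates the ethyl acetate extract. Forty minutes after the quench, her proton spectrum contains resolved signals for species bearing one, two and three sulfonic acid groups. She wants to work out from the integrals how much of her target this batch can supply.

An integral Iᵢ is proportional to the amount of a species times the number of protons nᵢ behind the signal. Its mole fraction is therefore xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ).

For a total amount N, the obvious answer is N × x(mono). That assumes the composition is fixed. Yet excess sulfur trioxide was what sustained the heavier sulfonation, and after its removal the reverse reaction takes over, presumably as ArSO₃H + H₂O → ArH + H₂SO₄.

Activation and crowding suggest which group leaves first, but cannot locate the endpoint. For emodin, no disulfonated isomer survives: all the extra groups go within about three hours, leaving one monosulfonic acid. The ceiling on her supply thus becomes N × [x(mono) + x(di) + x(tri)].

To approach it, she should stir the whole crude, neither neutralized nor rigorously dried, in acetonitrile/hexane at room temperature. Since the mechanism is unproven, she should verify conversion at one and three hours, examining both liquids and any solid against an internal standard. The target should increase without parent emodin appearing. When only mono signals remain, she can purify on silica with 10:1 ethyl acetate/ethanol.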